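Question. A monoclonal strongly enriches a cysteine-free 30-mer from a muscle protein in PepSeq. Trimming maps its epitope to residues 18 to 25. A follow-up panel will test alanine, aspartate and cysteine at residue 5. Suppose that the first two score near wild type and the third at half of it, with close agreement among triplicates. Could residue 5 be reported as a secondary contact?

Model answer. Random error is an unlikely explanation, since the replicates agree.

The weakness is that a property of one replacement is being credited to its location. Where a readout depends on the whole probe, a particular building block can lower the signal wherever it is inserted, and do so reproducibly.

Residue 5 tolerates two quite different replacements and lies outside the mapped epitope. Reporting it would probably add a false contact.

Introducing a lone cysteine in PepSeq generally lowers enrichment, however distant the epitope, rather than improving capture through dimers. The evidence comes from few antibodies, and a role for disulfides is unproven. Other flanking changes may raise or lower Z markedly. Repeat all three substitutions at several flanking sites, and estimate the penalty as the median ratio of cysteine-variant Z to wild-type Z. Reserve "critical" for positions where most substitutions abolish binding, for example at least 12 of 19 with mean Z below 5.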